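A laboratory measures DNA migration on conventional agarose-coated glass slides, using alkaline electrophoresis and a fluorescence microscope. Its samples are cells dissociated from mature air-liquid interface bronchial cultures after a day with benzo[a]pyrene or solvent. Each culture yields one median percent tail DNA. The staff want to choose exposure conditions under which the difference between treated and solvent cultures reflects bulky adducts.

Most people would first borrow the monolayer recipe of 1 mM hydroxyurea and 10 µM cytarabine. To see why it falls short, consider what makes a tail.

Bulky adducts cause little migration themselves. Excision repair cuts them out, and the inhibitors keep the gaps open. At inhibitor level c, write the solvent reading as B(c) and the treated reading as B(c) + S(c), where S is the adduct signal.

With no inhibitor, gaps close quickly and S can be undetectable. However, tail DNA cannot exceed 100%, so S(c) ≤ 100 − B(c). In differentiated cultures, the monolayer recipe raises B and shrinks the available range. This happens in the living tissue, so slides inherit it just as microwells do.

It follows that c should lie between zero and the standard. Test 0, 0.125, 0.25, 0.5 and 1 mM basal hydroxyurea, at 100:1 with cytarabine, against solvent and about 0.57 µg/cm² apical benzo[a]pyrene. Accept a nontoxic level with clear S and B no higher than 20–30%. Expect roughly 0.25 mM/2.5 µM, a lightly tested value that your series must confirm.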